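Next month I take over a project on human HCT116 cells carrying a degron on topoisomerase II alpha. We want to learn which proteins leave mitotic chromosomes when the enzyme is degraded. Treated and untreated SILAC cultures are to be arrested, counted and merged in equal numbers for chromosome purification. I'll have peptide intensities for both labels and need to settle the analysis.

Core histones normally track DNA, so their raw ratios should tell me whether both labels contribute comparable chromatin. Equal cell counts don't guarantee it. Chicken DT40 chromosomes depleted of SMC2 appear nearly half deficient in histones when cells are merged first, and an H4 correction alone doesn't rescue those data. That rests on limited evidence and isn't established for human cells or this target, so I'll examine our histones unnormalized.

Should they move in concert, I'll set degradation timing to retain at least 80% mitotic cells and purify each label separately under matched conditions. I'll pool three preparations per label, read DNA with PicoGreen, and merge equal amounts for joint processing.

Then the histones must agree. If they don't, I'll repeat the DNA measurement and consider that this depletion really alters them. If they do, each treated/untreated ratio gets divided by H4's, with subtle changes accepted only when independent pools agree.

I'll run one merged sample first, and commit to the shared purification only if its histones balance.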